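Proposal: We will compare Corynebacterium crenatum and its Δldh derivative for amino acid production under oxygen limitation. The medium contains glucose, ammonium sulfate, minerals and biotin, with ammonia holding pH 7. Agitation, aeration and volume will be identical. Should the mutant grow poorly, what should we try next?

Review: Unequal oxygen supply is the usual objection, but your matched vessels answer it. My concern is that a lean medium is topped up according to each strain's own activity. A shortage can then pass for inability. Fly larvae seem indifferent to food containing Erwinia on plain agar, yet leave it on nutrient agar, probably because the bacteria need feeding to make repellents.

Your mutant should make less acid and so draw less ammonia, and you might discard a good producer as redox-limited. In oxygen-limited C. glutamicum, urea restores a Δldh strain's roughly halved growth, although the mechanism is unproven. For your species this is only a suspicion, so run both strains in replicate with and without 5 g/L filter-sterilised urea before blaming redox balance. Shortlist by product per dry biomass, checking titre too. If growth recovers, compare both in supplemented fed-batch.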